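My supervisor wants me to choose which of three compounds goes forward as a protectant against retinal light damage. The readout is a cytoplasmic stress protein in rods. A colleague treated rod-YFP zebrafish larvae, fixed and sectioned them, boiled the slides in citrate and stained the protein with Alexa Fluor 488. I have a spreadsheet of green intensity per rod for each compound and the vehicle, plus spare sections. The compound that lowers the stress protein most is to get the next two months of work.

Before I rank anything, I need to know what the green numbers measure. Boiling may remove GFP fluorescence, but rod YFP can come through bright enough to provide the whole signal in that channel. The spreadsheet could therefore be a ranking of reporter levels. A compound that harms rods and lowers their YFP might even come out as the winner.

1. I will start with spare unstained sections, imaging them at my colleague's settings before and after the same boil. A non-transgenic sibling, treated identically, will define background. YFP survival is not seen consistently across labs and has been described only qualitatively, so I need to see it for myself.
2. If the rods fall completely to background, including in the brightest group, the existing measurements can stand, subject to the usual antibody controls. Otherwise I will mark the rod values as undetermined.
3. In that case, I will restain every group together with the validated primary and a far-red secondary. The choice of compound depends mostly on this step. Lithium borohydride is no shortcut, because YFP can resist it as well. Nor can I subtract a fixed amount, since the surviving fraction is unknown and the treatments may alter reporter expression.
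4. Each group will get its own no-primary sections from the reporter fish. Rod signal counts only if it is present in far-red and absent from these.
5. I will outline rods using YFP and DAPI, taking care to include dim cells, and measure far-red intensity at fixed settings. After subtracting the matching control background, I will average within each larva and compare each compound with vehicle.

I will tell my supervisor that the recommendation has to wait for this check. A few days of staining could save two months on the wrong compound.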